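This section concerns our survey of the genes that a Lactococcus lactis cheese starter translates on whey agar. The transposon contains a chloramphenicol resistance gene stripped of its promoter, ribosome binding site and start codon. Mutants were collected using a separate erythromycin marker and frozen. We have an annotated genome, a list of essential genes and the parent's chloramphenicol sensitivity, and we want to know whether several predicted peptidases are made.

1. Sequence the pool before chloramphenicol exposure. In-frame insertions in translated genes can still fail selection, and only the input distinguishes lost insertions from absent ones.
2. Run two independent selections and retain sites common to both. A read cutoff could discard real, rare fusions.
3. Record strand, frame and fractional position (distance from the start codon over gene length). Most survivors should be in frame in known genes, which confirms that selection worked.
4. Bin the positions, finely at the ends, and divide retained by input in-frame sites. Plot essential and dispensable genes apart, so that gene requirement does not explain away fusion failure.
5. Inspect these curves before scoring peptidases. Findings are mixed across labs: kanamycin fusions in E. coli can survive mainly at gene extremities, even in dispensable genes under mild selection, while chloramphenicol fusions in Mycoplasma can give broad coverage. The cause is untested, so our antibiotic does not predict our curve.
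6. Credit reproducible terminal hits as evidence of translation. A bare interior proves neither silence nor essentiality.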